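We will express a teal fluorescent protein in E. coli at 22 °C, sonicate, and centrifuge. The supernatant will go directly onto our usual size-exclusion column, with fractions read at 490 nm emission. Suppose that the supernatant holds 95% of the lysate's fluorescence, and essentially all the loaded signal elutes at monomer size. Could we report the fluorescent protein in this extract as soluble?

Review. Naming a centrifuge fraction after one component overstates it if other material comes along. Pelleted viral shell protein, for instance, can exaggerate particle formation, probably because aggregates on membrane scraps sediment too.

Fluorescent proteins have their own version. Aggregates can shine, and sonication can disperse them into the supernatant, probably by fragmentation. Findings vary among labs, so a bright supernatant alone should be checked against unsonicated extraction in a mild detergent such as B-PER.

That mistake, however, requires aggregates to supply some of the supernatant's signal. They would elute early or be lost on the column, whereas your supposed result accounts for essentially everything as monomer. Nothing is left to inflate the figure. Keep the sonication step, and report that about 95% of the fluorescence in this extract is soluble.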